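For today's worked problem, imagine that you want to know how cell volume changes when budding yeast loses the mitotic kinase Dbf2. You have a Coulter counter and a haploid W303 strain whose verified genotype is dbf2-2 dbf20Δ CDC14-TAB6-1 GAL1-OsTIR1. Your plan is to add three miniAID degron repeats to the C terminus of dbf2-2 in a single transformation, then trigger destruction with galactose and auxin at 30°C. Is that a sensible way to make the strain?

It is, and I want you to see why. Dbf2 and its paralogue Dbf20 help cells leave mitosis by freeing the phosphatase Cdc14 from the nucleolus. In W303 without DBF20, putting either one or three miniAID repeats on the end of dbf2-2 is lethal before you have induced anything. The cells die chiefly from insufficient Cdc14 release.

Now read our genotype again. The third entry is CDC14-TAB6-1, a dominant allele that weakens the anchoring of Cdc14. That is precisely the allele that lets these tagged cells grow efficiently, and the three-repeat strain still stops proliferating when you induce degradation. The shortage of free Cdc14 has already been dealt with, so you tag directly.

Here is the procedure. First, amplify 3×miniAID-kanMX with homology arms that fuse it in frame in place of the dbf2-2 stop codon. Second, transform the strain and select on G418 at 25°C. Third, sequence your candidates to confirm the genotype, as you would for any new strain.

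Fourth, do the usual spot test for a degron. Put the clones and their untagged parent on glucose and on 2% raffinose plus 1% galactose, with and without 0.1–0.25 mM indoleacetic acid, at 30°C. Galactose turns on OsTir1, the ubiquitin ligase component that recognises the tag when auxin is present. Keep clones that fail only when both are supplied, provided the parent grows on that plate.

Fifth, follow the protein by western blot and choose a sampling time from the blot, since a culture can stop growing with some kinase left. Finally, sonicate your samples briefly and measure their volumes. Record whole distributions, because induced cells can still leave mitosis and bud again.

Your comparison is the untagged parent under identical treatment, which shares the altered Cdc14. So order the primers and transform the strain you have.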